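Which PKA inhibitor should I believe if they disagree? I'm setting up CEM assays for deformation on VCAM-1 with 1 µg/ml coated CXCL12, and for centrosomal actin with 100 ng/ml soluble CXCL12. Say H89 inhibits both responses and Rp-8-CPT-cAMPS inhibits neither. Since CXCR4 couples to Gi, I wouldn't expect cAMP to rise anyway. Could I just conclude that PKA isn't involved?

No. PKA contributes to deformation in these cells, and your doses are ones at which Rp-8-CPT-cAMPS misses both responses. It inhibits them partly when you use less chemokine.

Drop the coating to 0.3 µg/ml and the soluble dose to 25 ng/ml. Stick with 200 µM antagonist for half an hour, and read out after five minutes of stimulation. Give both vehicle and drug a no-chemokine, a low-dose and a full-dose sample.

You need those no-chemokine samples because the drug alone makes CEM cells rounder and increases their centrosomal actin. Work out how far each group moves from its own starting value. You're looking for a smaller move with the drug while vehicle cells still respond convincingly, so don't hold out for a complete block.

The Gi argument won't help you either. CXCL12 raises cAMP in CEM cells, at least partly through calcium, and PKA activity starts climbing within about 30 seconds.

Run the lower doses, then confirm the shape result at full dose with the anchoring disruptor Ht31 (20 µM, one hour) against Ht31-P.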